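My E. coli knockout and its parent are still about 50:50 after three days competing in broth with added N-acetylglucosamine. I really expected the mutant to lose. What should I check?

My best bet is that the broth gives both strains so much else to eat that N-acetylglucosamine hardly matters. In LB or similar, they grow mainly on amino acids and peptides. I'd check these in order:

1. The medium may not select. Repeat in M9 with 0.2% N-acetylglucosamine as the sole carbon source, with glucose or glycerol as the control.

2. There may have been too few generations. Without transfers, a 1:100 inoculum gives only about seven doublings, however long you leave it. Diluting 1:100 daily gives about twenty over three days.

3. The knockout may still use the sugar. Phosphotransferase transporters overlap in specificity, and a nagE mutant can import it through ManXYZ, so blocking uptake requires removing both. To stop its use with one deletion, target the enzyme gene nagA. A nagA or nagB mutant should fail to grow on it and is often inhibited by it even with other carbon present. If yours is one of those, move strain verification to the top of the list.

4. The strain or the counts may be misleading. Confirm the deletion by PCR with flanking and internal primers, then plate each pure strain and a known 1:9 mixture to check that your scoring distinguishes them.

The quickest way to sort these out is to wash each strain and grow it alone in the two minimal media for 24 to 48 hours, keeping negatives to about 72 hours to catch slow use. If the mutant fails only on N-acetylglucosamine, the knockout works and the competition conditions or scoring need attention. If it grows normally, look at the genotype or a second uptake route. Also grow any enzyme mutant in broth with and without the sugar. If the sugar inhibits it, a competitive loss reflects both sensitivity and lost nutrition.

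For the rerun, precondition both strains in the control medium, wash, and mix 1:1 in at least three independent cultures. Plate at the start and at every transfer, counting a few hundred colonies each time, and plot the log of the mutant to parent ratio against generations. If that stays flat with a verified mutant, the gene contributes little at this concentration, though the pathway may still matter, and for a transporter I'd next try limiting sugar.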